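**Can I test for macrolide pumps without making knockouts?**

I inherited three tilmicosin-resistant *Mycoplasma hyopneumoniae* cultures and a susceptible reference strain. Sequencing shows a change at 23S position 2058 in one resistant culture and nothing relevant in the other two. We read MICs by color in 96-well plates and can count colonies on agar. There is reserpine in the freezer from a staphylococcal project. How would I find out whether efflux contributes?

Compare MICs with and without reserpine, starting at **5 µg/mL, roughly 8 µM**. The dose is the crucial choice. Protocols for other bacteria, including *M. hominis*, use 20 µg/mL, but that inhibits your species on its own. Your indicator reports acid production, so sluggish cultures can look like antibiotic-sensitive ones. Nobody has established how large that error is, and simply halving the dose may not remove it.

1. Set up antibiotic-free cultures at approximately 10⁶ CFU/mL containing 0, 5, 10 or 20 µg/mL reserpine. Equalize the solvent.
2. Inspect them as the zero-dose culture turns, at around 48 hours. Take the highest concentration that turns simultaneously. Catching up later counts as failing. If 5 fails, extend the series downward.
3. Verify that dose in your reference and resistant strains. Plate onto drug-free agar every 24 hours through 96 hours and require overlapping curves with and without reserpine. If you are rushed, run MICs at 5 µg/mL meanwhile.
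4. Prepare duplicate tilmicosin series. For 5 µg/mL, dilute 1 mg/mL reserpine in DMSO a hundredfold with medium, then use 100 µL in a final 200 µL. Match the resulting 0.5% DMSO in the comparison series.
5. Include growth controls containing reserpine alone and solvent alone for each strain.
6. Calculate fold reduction = MIC without reserpine / MIC with reserpine. A repeatable value of at least four suggests efflux.
7. Compare with your sequences. Strains lacking target changes may fall by tens to hundreds of times, approaching susceptibility. Your 2058 mutant may move just two- to fourfold and stay highly resistant. If it does not move, it provides a useful check against nonspecific inhibition.

Do not skip validation, as the evidence for this dose covers just one laboratory lineage. A negative result may reflect incomplete pump blockade. A positive one cannot name the pump, even with raised ABC or MATE expression.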